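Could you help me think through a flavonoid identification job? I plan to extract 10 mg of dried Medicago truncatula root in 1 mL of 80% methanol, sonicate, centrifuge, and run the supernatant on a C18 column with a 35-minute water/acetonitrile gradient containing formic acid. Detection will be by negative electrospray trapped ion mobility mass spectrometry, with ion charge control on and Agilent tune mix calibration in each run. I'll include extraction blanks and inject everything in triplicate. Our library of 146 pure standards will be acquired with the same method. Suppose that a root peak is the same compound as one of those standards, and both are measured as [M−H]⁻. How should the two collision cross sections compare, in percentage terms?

A collision cross section depends on the ion's structure, the gas and the measurement conditions. The same [M−H]⁻ ion should therefore have the same mobility whether it comes from a root or a vial of standard, unless the extract disturbs the measurement.

The most plausible disturbance is space charge. Co-eluting saponins and phenolics share the trap with the flavonoid, and an overfilled trap can broaden peaks and shift their elution voltages. To spoil a typical library match, the shift would have to approach 2%. Here, the extract represents only 10 mg of tissue per millilitre, the 35-minute gradient spreads its components out, and ion charge control shortens accumulation when the ion current rises. Any remaining shift is likely to be a few tenths of a percent at most, as a rough estimate, except perhaps under the most intense peaks. Matrix suppression in the source mainly lowers intensity without changing mobility.

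A second possibility is that a flavonoid with several hydroxyl groups deprotonates at different sites in the two samples. However, it elutes in the same solvent composition and meets the same source settings in both, so the same forms should appear.

The two cross sections should agree within about 1%, and often within roughly 0.5%, with no meaningful systematic offset from the root matrix. Calibration in each run limits drift, so a matching tolerance of 1–2% is reasonable. Because isomeric flavonoids can also fall within that window, the match should be used together with retention time and accurate mass.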